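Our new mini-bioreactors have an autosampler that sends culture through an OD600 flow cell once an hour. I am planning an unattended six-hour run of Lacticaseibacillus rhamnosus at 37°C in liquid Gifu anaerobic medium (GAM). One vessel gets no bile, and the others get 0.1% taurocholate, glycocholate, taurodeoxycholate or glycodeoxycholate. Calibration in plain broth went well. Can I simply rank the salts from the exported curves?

A quick ranking could mistake failed sampling for an effect of glycodeoxycholate on growth. At 0.1%, this salt can gradually set a GAM culture into a gel. An autosampler needs flowing liquid just as a pipette does, and the software may keep logging numbers after representative culture has stopped arriving. Those numbers could be too high or too low, whatever your calibration.

Load that vessel with 0.05% glycodeoxycholate, a level compatible with six hours of measurements. The remaining three are fine at 0.1%, including taurodeoxycholate, although both are built on deoxycholate. For a fair ranking, add a run with every salt near 1 mM.

The gelling is not well established, so try your strain and GAM batch in tubes before connecting the lines. Include cell-free tubes, and tip and pipette each one hourly for the whole six hours. If anything becomes viscous, disregard its readings and try less salt.

Then divide each blank-corrected treated reading by the simultaneous blank-corrected control and multiply by 100. That gives relative turbidity, while demonstrating death takes viable counts.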